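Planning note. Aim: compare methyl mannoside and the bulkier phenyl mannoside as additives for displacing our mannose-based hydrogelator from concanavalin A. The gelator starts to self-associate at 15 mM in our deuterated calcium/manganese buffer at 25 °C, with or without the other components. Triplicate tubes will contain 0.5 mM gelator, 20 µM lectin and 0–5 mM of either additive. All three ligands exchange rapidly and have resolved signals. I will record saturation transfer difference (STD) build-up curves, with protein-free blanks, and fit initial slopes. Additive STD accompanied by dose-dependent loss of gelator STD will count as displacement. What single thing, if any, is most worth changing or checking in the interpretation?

We need to know whether anything besides displacement could lower the gelator's STD as additive goes in. Breaking up gelator aggregates could, but at 0.5 mM we are thirtyfold below the onset of self-association, and that threshold holds with the other components present. We therefore have no assemblies for the phenyl compound to disrupt.

Next we have manganese, which supports the lectin's binding site but is also paramagnetic. It can broaden lines and speed relaxation, reducing STD. However, our signals are resolved, the buffer is the same throughout, and initial slopes largely remove differences in longitudinal relaxation. Neutral mannosides bind these metals too weakly to redistribute them appreciably at 5 mM, so manganese should not create a dose dependence.

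The phenyl group brings aromatic resonances that could be irradiated directly, depending on the saturation frequency, but our protein-free blanks would expose that. It might also make hydrophobic contacts elsewhere on the lectin, giving additive STD without competition. Our criterion already requires a matching loss of gelator STD, which such contacts alone would not produce. Could either additive remove protein from solution instead? Both are monovalent, so they cannot crosslink concanavalin A into a precipitate, and both are established ligands for its mannose site, making direct competition the natural explanation.

Finally, we have a 25-fold excess of gelator over lectin, so free and total concentrations are nearly equal, and the titration reaches a tenfold excess of competitor. Rapid exchange rules out a ligand binding so persistently that it gives little STD. The two additives may receive saturation with different efficiencies, but we are following loss of the same gelator signal in both series, which puts them on a common scale.

None of these leaves an appreciable risk of mistaking another effect for displacement, so we can run and interpret the experiment as planned.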